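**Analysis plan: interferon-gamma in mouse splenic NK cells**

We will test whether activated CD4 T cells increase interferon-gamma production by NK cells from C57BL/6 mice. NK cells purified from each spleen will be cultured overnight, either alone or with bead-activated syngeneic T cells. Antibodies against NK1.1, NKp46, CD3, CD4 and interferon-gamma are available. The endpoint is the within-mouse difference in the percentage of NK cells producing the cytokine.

**Cell identity.** NK cells will be defined by a dye applied before mixing. Human NK cells can gain CD3 and dim CD4 staining when cultured with activated T cells. If mouse cells do likewise, a CD3−CD4− definition would lose NK cells specifically from mixed wells, probably including responders. The human evidence is limited, so we will measure the loss in our system.

**Preparation.** After a purity check, NK cells will receive 5 µM CFSE for 10–15 minutes at room temperature. They will be quenched, washed and divided between conditions. Unlabelled NK cells will control for dye effects, and T-only wells will establish gate background.

**Primary analysis.** Following harvest with EDTA, the denominator will be all live CFSE-positive singlets, including CD3-positive and CD4-dim events. NKp46 will confirm identity. Events combining full T cell marker brightness with increased pulse width will be treated as suspected conjugates.

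**Sensitivity analysis.** For each mouse, we will report the fraction f of labelled cells that conventional gating rejects. Its error is f × [P(retained) − P(excluded)], where P is the percentage positive for interferon-gamma in each group.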